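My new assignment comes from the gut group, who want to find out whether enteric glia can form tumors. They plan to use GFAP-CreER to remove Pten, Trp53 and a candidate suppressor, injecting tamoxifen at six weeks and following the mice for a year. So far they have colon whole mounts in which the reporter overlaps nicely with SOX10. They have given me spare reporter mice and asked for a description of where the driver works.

Their interest is the gut, but injected tamoxifen reaches the whole animal. Simply extending SOX10 staining to more organs would leave me calling any labeled cell on a vessel a stray glial process. GFAP-CreER can recombine in a small minority of skin endothelial cells, and whether that matters depends on the genes. Pten/Trp53 loss yields no vascular lesions there, whereas adding Ptpn12 loss can make angiosarcoma nearly universal. I don't know which way their candidate will go, so the vessel search deserves most of my time.

First, I'll induce reporters at their exact age and dose, keeping uninduced littermates to measure leak.

Second, I'll collect gut and the other organs, including mediastinum and skin from the head, paws and perianal region. Everything gets sectioned, even if it looks blank.

Third, I'll put CD31 beside the expected markers in every tissue, doing skin first. PROX1 will distinguish lymphatics.

Fourth, I'll find vessels with the reporter channel off, then switch it on. Confocal stacks and ERG-positive nuclei should separate true lining cells from glia and pericytes.

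Fifth, I'll report double-positive cells over endothelial cells for each site. With none among N, the 95% ceiling is roughly 3/N, so I need about 3,000 to exclude 0.1%. Labeling can cluster, so these must come from multiple sections and mice.

Sixth, if I find labeling, I'll co-stain CD31 with Cre to test for ongoing expression and have the aging mice inspected for dark skin lesions, which could cut the year short.

Any vascular mass will need histology, CD31, PROX1 and PCR for recombined alleles. Malignant tissue with CD31 but no PROX1 supports angiosarcoma, and deleting the same genes with Tie2-CreER would test its origin.

My report should say that this behavior is known from one mainly FVB line, and that labeled vessels in ours would indicate risk without guaranteeing tumors.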